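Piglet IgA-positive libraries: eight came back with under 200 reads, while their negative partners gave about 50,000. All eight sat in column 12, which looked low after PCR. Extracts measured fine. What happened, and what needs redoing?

The PCR in column 12 almost certainly failed, and you should only need to remake those eight libraries from the existing extracts. The weak products put the fault before sequencing, and a whole column points to handling. In order of likelihood:

1. The column was short of master mix or template, as happens when a reservoir runs low on the last multichannel pass. Make 10 to 15% extra mix and check the tips as you dispense.
2. The seal lifted at that edge and the reactions evaporated. Press the edges down firmly and use inner wells for the repeat.
3. An index primer shared by that column was missing or degraded. Use a fresh aliquot or another index.

Look at the old plate if you have it. Low or dry wells suggest the first two causes, while normal volumes suggest missing template or primer. Check the column's indices against the sample sheet too, although an error there would not explain weak PCR.

Repeat the eight with fresh reagents and the original cycle number, alongside a water blank and two IgA-positive extracts that worked. Run each of the eight both neat and at 1:10, and check for bands before pooling. If only the dilutions amplify, you have inhibition, perhaps from wash carryover if they also shared an extraction column on the plate. If neither does while the controls work, use 16S qPCR, because a good total DNA reading can be mostly pig DNA. Go back to stool only if bacterial template is lacking, and then redo both fractions.

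Sequence the repeats to about 50,000 reads each. Add their existing negative libraries, with nonclashing indices, so that each pair shares a run, and include the two repeated positives to check for a batch shift. Discard the original reads from the failed wells, since counts that low may be largely cross-talk or contamination.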